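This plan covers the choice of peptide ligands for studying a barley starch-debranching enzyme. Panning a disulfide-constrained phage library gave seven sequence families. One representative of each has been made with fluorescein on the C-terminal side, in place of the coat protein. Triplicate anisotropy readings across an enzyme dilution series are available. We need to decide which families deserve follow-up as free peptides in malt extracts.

A shortlist drawn straight from these readings could omit the strongest family. Fluorescein differs chemically from a coat protein and can cost a hundredfold in affinity at the same attachment point, while still giving excellent triplicates. Evidence on how commonly this happens is thin, so we will check our own representatives. Each will also be prepared with N-terminal fluorescein and without dye. We will compare the two conjugates to detect interference, and rank the dye-free peptides by surface plasmon resonance. A family will be abandoned only if its unlabelled representative also binds poorly.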